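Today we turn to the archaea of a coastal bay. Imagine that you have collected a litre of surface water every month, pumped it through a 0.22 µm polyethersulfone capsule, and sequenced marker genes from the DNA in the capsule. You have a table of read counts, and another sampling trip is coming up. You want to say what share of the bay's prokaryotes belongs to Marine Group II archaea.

Your table describes the cells that the capsule caught. Assume that about a tenth went down the drain. For polyethersulfone, allow 9-15%, and expect other materials to differ.

A random loss would leave your percentages alone, but this loss is selective. The escaping cells are unusually small, and they are enriched in Pelagibacterales, small Actinobacteriota and the very archaea you care about. You will probably underestimate their share, although most abundant taxa will still appear on your list.

So, on the next trip, keep the filtrate. Count it and the whole water by flow cytometry, with a threshold that captures dim cells, and divide the first count by the second to get the passage fraction, f. Do this every trip, because the default comes from few coastal waters. Then collect the filtrate's cells on a 0.1 µm filter and sequence them too.

A group's overall share is roughly (1 − f) times its share in the capsule, plus f times its share on the finer filter. Remember that a few cells escape even that one.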